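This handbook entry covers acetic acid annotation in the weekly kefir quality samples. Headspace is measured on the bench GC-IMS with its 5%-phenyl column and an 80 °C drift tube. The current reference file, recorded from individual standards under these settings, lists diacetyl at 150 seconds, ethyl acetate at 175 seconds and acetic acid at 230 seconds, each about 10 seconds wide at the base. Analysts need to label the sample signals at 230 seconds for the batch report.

Ethyl acetate and diacetyl can be mistaken for acetic acid when their peaks coincide with the acid's. That happens on some 5%-phenyl setups and not on others, so each lab should consult its own standards. Ours place the acid 55 seconds from the nearer compound, and ordinary matching applies.

1. Confirm that the run used the settings in the reference file, because its positions are valid for those conditions.

2. Run the usual blank and acetic acid check standard. The blank reveals carryover, and the standard shows any daily shift.

3. Divide each drift time by the reactant ion drift time, which compensates for small changes in pressure and temperature.

4. Compare the signals at 230 seconds with the standard in retention and relative drift time. Requiring both within routine tolerances is more selective than using either alone.

5. Label matching signals as acetic acid, noting monomer or dimer, so that one compound is not counted twice.

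6. Issue the report with the existing column and temperature, since these already separate the three compounds.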